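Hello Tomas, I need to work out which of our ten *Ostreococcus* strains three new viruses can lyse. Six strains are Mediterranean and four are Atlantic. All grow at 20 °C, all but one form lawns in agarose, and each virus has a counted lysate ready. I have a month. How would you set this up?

You'll be reporting what the viruses cannot do as well as what they can. Claims of inability are only as broad as the conditions tested, so a single method can leave gaps that no amount of repetition exposes.

With your algae, relying on culture collapse would probably make the viruses look more selective than they are. Lysis in *Ostreococcus* depends on format, for unknown reasons: strains that survive in liquid may clear in soft agarose, and occasionally vice versa.

Give the nine lawn-formers both tests, using the same lysates, starters, light and temperature. Put duplicate 3 µl spots on exponentially growing cells in 0.15% agarose and score after a week. In liquid, combine 10^6 cells with 10^7 particles per ml and track fluorescence against controls for fifteen days. Recheck disagreements with a dilution series, and report each format separately. For the tenth strain, try several doses in liquid and limit your conclusion to liquid culture.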